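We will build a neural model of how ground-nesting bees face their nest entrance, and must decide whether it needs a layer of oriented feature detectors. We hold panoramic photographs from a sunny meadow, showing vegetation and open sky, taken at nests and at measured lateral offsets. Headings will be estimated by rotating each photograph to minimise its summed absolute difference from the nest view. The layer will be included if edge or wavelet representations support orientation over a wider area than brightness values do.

**Primary comparison.** The decision will rest on a comparison with pixels whose sky is set to zero. Raw greyscale is handicapped under bright sky, probably because strong skyline differences make it align close plants, whose outlines shift most. Edges and wavelet details remove uniform sky as a side effect. Since zeroing alone can raise pixels from roughly worst to the level of edges, a raw baseline could lead us to build an unnecessary layer.

**Preparation.** We will convert images to greyscale and choose a sky threshold from the intensity histogram. Masks will be inspected to ensure that they spare sunlit soil and pale flowers. Sky will be zeroed in nest and offset views, with other intensities retained. We will verify that this lowers sky-to-terrain contrast. Raw results will also be reported.

**Representations.** Both pixel versions, Canny edges and first-level vertical Haar detail magnitudes will be evaluated at 0.5, 1, 2 and 4°/px, with horizontal details added at coarse resolutions. Any wavelet advantage is expected at the finest setting, where distant vegetation remains resolved, so we will not assume it carries over to a coarser model eye. Column sums of coefficient magnitudes will identify the objects driving each match.

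**Outcome.** Tolerance is the lateral distance at which 10% of locations have heading errors above 22.5°. We will check the ranking at other thresholds, with 5° and 10° of pitch and roll, and with an added obstruction.

**Decision.** We will include the layer only if its encoding exceeds sky-zeroed pixels at the model's resolution. An advantage confined to tilt or obstruction will justify it for those conditions only. If it beats only raw greyscale, we will use simple sky suppression.

**Limits.** Our expectations come largely from simulation with known reference views. Dark skies, other vegetation and whole routes will require fresh measurements.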